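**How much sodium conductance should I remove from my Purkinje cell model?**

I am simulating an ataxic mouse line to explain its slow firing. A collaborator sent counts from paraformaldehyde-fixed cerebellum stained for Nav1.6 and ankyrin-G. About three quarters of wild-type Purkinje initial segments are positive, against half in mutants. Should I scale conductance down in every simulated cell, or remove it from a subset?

**Best answer:** Those counts justify neither yet. Paraformaldehyde or a weak antibody can hide Nav1.6 unequally between genotypes, so the whole gap could vanish with better detection. Ask for glyoxal-fixed tissue stained with an antibody that labels nearly all control segments. Have your collaborator locate segments by the surrounding Kv1.2-positive pinceau, since ankyrin-G crowds the granule layer, and calculate the percentage positive per mouse. Until then, do not assume even reduced channel levels. Take conductance from sodium current recordings, because current can fall while nearly every segment remains positive.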